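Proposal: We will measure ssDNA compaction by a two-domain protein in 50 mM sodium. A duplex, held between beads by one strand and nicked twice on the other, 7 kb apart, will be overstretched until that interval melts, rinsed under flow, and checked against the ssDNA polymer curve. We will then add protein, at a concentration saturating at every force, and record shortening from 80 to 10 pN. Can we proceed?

Review: Incomplete binding would be the common worry, but the concentration covers that.

Shortening of an overstretched duplex does call to mind a mechanical ambiguity. When a limp chain is clipped to a tensioned one, the two divide the pull and retract. A protein can probably do this with a peeled complement, mimicking about 0.05 nm/nt of compaction at 80 pN.

For that to happen, the complement must still be on the tether. Your two nicks lie in the strand that the beads do not hold, so the melted piece has no remaining attachment and leaves in the rinse, before protein arrives. The interval contains one strand, which bears the whole force throughout.

Proceed as written. Subtract the protein-bound extension from the bare extension at each force, and interpret the shortening as compaction.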